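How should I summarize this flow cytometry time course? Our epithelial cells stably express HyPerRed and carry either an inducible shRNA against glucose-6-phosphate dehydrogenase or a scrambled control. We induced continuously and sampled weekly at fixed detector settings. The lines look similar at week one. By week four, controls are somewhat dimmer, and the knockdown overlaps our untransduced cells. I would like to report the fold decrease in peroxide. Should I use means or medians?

Neither will give you a peroxide value at week four. Weeks of impaired antioxidant metabolism can extinguish a fluorescent protein sensor, so even stressed cells may look dark. Matched culture times and detector settings cannot correct a loss that affects one line more.

The evidence for this is limited to qualitative observations in fly neurons, and the mechanism is unproven, so test your own cells. At every time point, split each line into aliquots, challenge one with peroxide, and confirm that it brightens and then recovers when peroxide is removed. Titrate the dose on healthy controls. Use untransduced cells to define background, and coexpress a redox-insensitive fluorophore if you have a spare channel. Avoid gating only on red cells, which would hide the loss.

Compare medians only for weeks when both lines are visible and responsive. Report dark samples as unmeasurable, with counts per line. For week four, fix parallel cultures and stain for 4-hydroxynonenal. This reports lipid damage rather than peroxide concentration, but it needs no working sensor.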